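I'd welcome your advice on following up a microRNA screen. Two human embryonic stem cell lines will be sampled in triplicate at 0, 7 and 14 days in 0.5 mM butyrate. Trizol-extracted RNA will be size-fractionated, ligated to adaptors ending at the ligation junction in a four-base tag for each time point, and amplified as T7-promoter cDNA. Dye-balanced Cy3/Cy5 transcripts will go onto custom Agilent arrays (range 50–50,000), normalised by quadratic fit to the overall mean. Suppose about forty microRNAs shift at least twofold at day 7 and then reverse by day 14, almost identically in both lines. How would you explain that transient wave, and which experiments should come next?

A stem cell in butyrate could plausibly change its acetylation quickly and then adapt, so a transient response is possible. Time since feeding or passage could also matter. Still, near-identical behaviour in two lines makes me look at what their RNA experiences in common after extraction.

Each microRNA meets a ligase and an adaptor whose junction bases depend on the day of sampling. RNA ligases are sensitive to those bases and to how the adaptor folds with each microRNA. A given molecule may therefore be captured well with the day 0 and day 14 tags but poorly with the day 7 tag, or the reverse. Such biases can readily exceed twofold, which is enough to produce your whole wave. Amplification carries them forward, and neither dye balancing nor quadratic normalisation removes sequence-specific effects. Because tag and time point are completely confounded, triplicates and both lines would faithfully reproduce the artefact.

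My leading explanation is therefore ligation bias from the day 7 tag, although these data cannot exclude some real changes underneath it. First, split one RNA sample, process it with all three tags and see whether the same forty microRNAs shift. Also measure several of them in the original RNA by a ligation-free method, such as stem-loop RT-qPCR or northern blotting. I expect most of the wave to follow the tag. If so, repeat the time course with one common adaptor, adding any indexes during PCR, and recheck the day 0 versus day 14 differences too. Reserve target and functional studies for changes that survive.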